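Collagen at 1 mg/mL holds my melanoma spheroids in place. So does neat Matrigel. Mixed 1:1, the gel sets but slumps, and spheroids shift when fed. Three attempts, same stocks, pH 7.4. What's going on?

Most likely the blend is too dilute, because mixing 1:1 halves both components and stiffness falls faster than concentration. If you start with that same 1 mg/mL collagen, you end up with 0.5 mg/mL, which makes a very fragile network. The Matrigel falls to roughly 4 to 5 mg/mL, not far above the 3 mg/mL or so it needs to gel, and it may also disrupt connections between collagen fibrils. The mixture therefore sets softer than either gel alone and cannot withstand feeding. Both stocks work alone and your pH is right, so I wouldn't replace anything.

Keep the ratio, but prepare the collagen at 3 mg/mL to give 1.5 mg/mL final. For 1 mL, using a 4 mg/mL stock in 0.02 M acetic acid, combine 375 µL collagen, 50 µL 10x PBS, about 9 µL 1 M NaOH and 66 µL water on ice. Check the pH, then mix in 500 µL Matrigel. Add spheroids in as little medium as possible, ideally under 5% of the gel volume, since carryover dilutes things further. Allow 45 to 60 minutes at 37°C, then add warm medium down the wall and feed by half changes.

Before committing spheroids, cast cell-free blends at 0.5, 1 and 1.5 mg/mL final collagen, all with 50% Matrigel. Tilt and feed them the next day, and choose the lowest concentration that holds. If firmness improves with collagen, dilution was the likely cause. If a firm gel slides as one piece, it needs better attachment, so precoat the wells with poly-D-lysine. Streaks or soft patches suggest incomplete mixing or premature gelling, which chilled tips and slow, thorough pipetting should fix.

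If your collagen stock is too weak for that recipe, use three parts collagen at 2 mg/mL to one part Matrigel, which also gives 1.5 mg/mL. Even your 1 mg/mL collagen may hold at 3:1, as more of its network stays connected, but this varies with collagen source and Matrigel lot, so test it cell-free first. Collagen alone remains a good fallback for melanoma invasion if you don't need basement membrane components. Changing the matrix will alter invasion speed, so rerun your controls in whichever you choose.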